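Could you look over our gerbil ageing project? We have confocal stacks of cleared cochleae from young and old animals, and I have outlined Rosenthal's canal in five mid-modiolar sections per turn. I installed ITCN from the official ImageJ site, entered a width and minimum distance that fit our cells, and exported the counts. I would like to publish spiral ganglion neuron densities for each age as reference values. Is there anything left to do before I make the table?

Yes, open the plug-in and see whether it lets you enter a threshold. The copy distributed by the ImageJ site reportedly does not, and operates at 0.0. It probably accepts faint intensity peaks as cells, so your reference values could be much too high even with the cell dimensions set correctly.

If the field is missing, install the other version, from the Center for Bio-Image Informatics at UC Santa Barbara. Rerun your saved outlines with 0.1 as the starting threshold.

Next, ask a colleague who has seen neither the ages nor the output to hand-count some of those outlines, covering every turn in both groups. Calculate manual total / automated total and multiply your automated densities by that ratio. If the table lists turns separately, give each its own ratio.

In guinea pigs, running at 0.0 adds roughly 60%, and multiplying by 0.63 gives an approximate whole-cochlea correction. That figure rests on little evidence and cannot be assumed for gerbils, so rely on your own calibration. State the version, threshold and ratios beneath the table.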